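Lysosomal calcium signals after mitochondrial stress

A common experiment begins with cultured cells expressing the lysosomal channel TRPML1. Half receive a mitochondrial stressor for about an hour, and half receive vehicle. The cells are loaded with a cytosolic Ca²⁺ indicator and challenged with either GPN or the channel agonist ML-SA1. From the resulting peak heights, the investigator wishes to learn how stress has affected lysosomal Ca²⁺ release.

Although a smaller store seems to promise a smaller signal, the two probes measure different things. GPN approximates content. ML-SA1 reports a release rate, roughly the product of channel number, open probability and driving force. Reactive oxygen species keep open probability elevated, and this gain can outweigh the Ca²⁺ lost through leakage. The GPN response then shrinks while the ML-SA1 peak grows, even in overexpressing cells.

Test the probes on separate sister coverslips in Ca²⁺-free medium containing 1 mM EGTA, keeping the agonist below saturation. Express each baseline-subtracted peak as a fraction of its vehicle control. A reduced GPN value with an elevated agonist value suggests tonic channel activity. Reductions in both suggest depletion without excluding sensitization, whereas a reduction confined to the agonist suggests inhibition or channel loss.

This reading is indirect, and GPN can also mobilize ER Ca²⁺. Check lysosomal pH, and confirm with whole-endolysosome currents, whose basal rise should be largely prevented by 5 mM N-acetylcysteine. Enhancement is not expected for constitutively open TRPML1, or for TRPML2, TRPML3 or TPC2.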